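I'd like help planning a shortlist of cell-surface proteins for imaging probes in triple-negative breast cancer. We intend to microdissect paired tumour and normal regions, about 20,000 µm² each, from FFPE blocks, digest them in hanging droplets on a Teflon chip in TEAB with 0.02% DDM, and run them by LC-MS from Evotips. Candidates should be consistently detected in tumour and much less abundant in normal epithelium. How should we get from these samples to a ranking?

The 0.02% DDM in your droplets catches my eye, because you can only rank what you identify. For FFPE breast cancer tissue prepared this way, even that dose yields fewer proteins and peptides than none. Membrane and extracellular proteins do take a slightly larger share with DDM, but the total is smaller, so you won't necessarily gain candidates.

1. Make 25 mM TEAB without DDM your working buffer, and keep it out of the protease as well.
2. Different labs get different answers here, so test spare tissue first. Run at least five matched regions with 0.02% DDM and five without in the same batch, using separate searches.
3. Compare protein groups, peptides and, above all, the absolute number of surface proteins. Restore DDM only if that number rises by more than the replicates differ among themselves.
4. Prepare all tumour and normal pairs in the chosen buffer, keeping each pair on one chip.
5. Retain annotated surface proteins seen in most tumours and rank them by median paired tumour-to-normal ratio, listing separately those undetected in normal tissue.

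Take the leading candidates from both lists forward to immunohistochemistry.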